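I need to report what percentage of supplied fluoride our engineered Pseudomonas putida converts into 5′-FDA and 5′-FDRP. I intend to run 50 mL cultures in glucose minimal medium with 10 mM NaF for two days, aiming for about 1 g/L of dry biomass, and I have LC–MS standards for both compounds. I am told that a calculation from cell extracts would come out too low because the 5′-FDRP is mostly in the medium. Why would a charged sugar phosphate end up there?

It does end up there, leaving the extracts almost empty. Charge holds a molecule back only while the membrane is intact, and a day in 10 mM NaF damages P. putida membranes even in cultures that seem to grow well. Fluoride itself does the harm, since wild-type cells suffer it too and equimolar NaCl does not cause it. The step from damage to release is an inference: more likely than not, some product spills from injured or dead cells, while export by undamaged cells could also occur and would account for how little stays behind.

Your percentage depends above all on counting the medium.

1. Withdraw 2 mL just before dosing, then 2, 24, and 48 hours later. Centrifuge for 10 minutes at 5000 × g and retain the supernatant.
2. Wash the cells once in 50 mM phosphate buffer, retaining that liquid too.
3. Extract the cells, for instance with three 0.5 mL portions of 60% ethanol containing 10 mM ammonium acetate (pH 7.2), each for 1 minute at 78 °C.
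4. Measure both compounds in every fraction. Their distributions need not match, as 5′-FDA is measurable in pellets of cells expressing the fluorinase alone.
5. Correct for recovery using spiked samples, and add the fractions to obtain the moles of each compound per 2 mL.
6. Each product carries one fluorine, so percent conversion is 100 × (moles of 5′-FDA + moles of 5′-FDRP)/(moles of fluoride supplied). For 2 mL at 10 mM, the denominator is 20 µmol.

At your target biomass, expect extracellular 5′-FDRP below 1 µM even with productive enzymes. That corresponds to less than 0.01% of the fluoride, so prepare suitably dilute standards. Report conversion from the summed fractions, with the supernatant supplying the bulk of the 5′-FDRP term.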